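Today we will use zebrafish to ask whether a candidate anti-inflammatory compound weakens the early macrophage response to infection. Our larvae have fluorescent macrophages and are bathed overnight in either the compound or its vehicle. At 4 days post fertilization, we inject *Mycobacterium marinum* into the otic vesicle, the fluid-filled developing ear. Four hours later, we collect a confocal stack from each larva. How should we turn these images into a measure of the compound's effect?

Where recruited macrophages end up depends on the larva's age. At 3 days, they enter the vesicle readily enough for an interior count to work. At 4 days, some still enter, but many gather in the tissue around it. If you stop counting at the wall, even your vehicle group may look unresponsive, and a real drug effect can disappear.

So your main decision is where to count. For an interior count, move the injection to day 3. On day 4, image and count the vesicle plus a band of surrounding tissue.

No band width has been validated, so run a pilot with infected and mock-injected wild types. Plot macrophage density against distance from the wall, and end the band where the curves meet. Fix that width before comparing treatments.

Next, record each larva's interior and band counts separately, and add them for your main outcome. Some of those cells already lived there, and others came for the needle wound. Account for them with mock injections in both treatment groups. Within each group, net recruitment is the mean infected sum minus the mean mock sum. Compare those net values.

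The evidence for the age effect is qualitative imaging, and neither its size nor its cause is established. Film a few larvae from one to five hours after injection to confirm that cells collect within your region. Repeat the analysis with slightly narrower and wider bands, and always look around an apparently empty ear. Check the location afresh if you change the microbe, age, cell type or time window.

Finally, before calling any effect specific to infection, compare total macrophage numbers and test an unrelated attractant such as leukotriene B4. Also amputate the tail fins of uninfected treated and control larvae on day 3, and count macrophages at the wound four hours later. These assays can disagree, so restrict your claim to the stimuli you tested.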